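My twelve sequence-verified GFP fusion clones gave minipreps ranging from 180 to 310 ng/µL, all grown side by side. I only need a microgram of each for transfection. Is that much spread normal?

Yes, that's normal. A spread of less than twofold is routine for minipreps grown side by side, and comes from small differences in culture density, lysis and elution. You need only 3.2 to 5.6 µL for a microgram, so there's no reason to repeat any of them.

A few things will help keep the transfections comparable:

- Dilute an aliquot of each to 100 ng/µL, so you can pipette 10 µL of every clone and use one reagent master mix.
- Glance at the purity readings if you have them. An A260/280 of about 1.8 to 1.9 and an A260/230 around 2 are what you want.
- Use the minipreps as they are for robust lines such as HEK293T. For primary or endotoxin-sensitive cells, an endotoxin-free prep is worthwhile.
- Include a plain GFP well, so you can tell a dim fusion from a poor transfection, and look at 24 to 48 hours.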